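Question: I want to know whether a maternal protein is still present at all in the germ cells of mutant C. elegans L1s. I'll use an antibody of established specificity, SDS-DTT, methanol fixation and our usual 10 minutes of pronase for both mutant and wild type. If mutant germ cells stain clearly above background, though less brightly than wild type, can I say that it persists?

Best answer: One opening treatment is serving two samples, and unequal barriers can hide a target in one of them. Peptide from bacterial reactors can escape an assay in this way, probably by being wrapped in vesicles. With L1s, strains need anywhere from 7 to 30 minutes of pronase, so intensity comparisons call for stopping each tube as fragments and single cells increase.

Your mutant may well be underdigested, but that can only mislead you if your claim rests on missing or reduced signal. Poor entry cannot create specific staining, and you are asking only about presence. Run your usual 10 minutes, and if those germ cells stain, report that the protein persists in the mutant.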